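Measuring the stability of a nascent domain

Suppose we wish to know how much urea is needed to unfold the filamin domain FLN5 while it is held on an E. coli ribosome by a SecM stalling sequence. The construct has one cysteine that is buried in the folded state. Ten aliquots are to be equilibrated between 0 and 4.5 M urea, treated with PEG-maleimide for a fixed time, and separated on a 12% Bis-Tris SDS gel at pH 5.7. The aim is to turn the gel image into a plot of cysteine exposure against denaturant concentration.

It is natural to assume that SDS wipes out a sample's history, so that each species forms a straight row across the gel. Peptidyl-tRNA from these complexes breaks that rule. After incubation at intermediate urea concentrations it migrates faster, and the row sags. A reader who expects a straight row may conclude that the protein has been cut or has unfolded, and boxes drawn at one height may miss part of the signal.

The sag requires the attached tRNA, for the chains migrate uniformly once RNase A has removed it. An altered tRNA shape and partial cutting by a contaminating RNase are both conceivable causes, though neither has been tested.

Begin by completing the urea incubation and labelling, and then quench the reagent. Only now divide each sample and digest one half with RNase A, since freeing the chain earlier could alter the folding being measured. Load the halves in neighbouring lanes. Both are needed, because digestion makes tRNA-bound and previously released chains indistinguishable.

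Next, identify the bands. The undigested forms should lie above their digested counterparts. Otherwise, either the enzyme has failed or the tRNA was lost beforehand. A sag that vanishes on digestion is attributed to the tRNA. Uneven digested bands call for a search for incomplete digestion, proteolysis or gel distortion. A band below the full-length, unlabelled free chain after complete digestion suggests proteolysis or truncation.

Then draw boxes in each undigested lane individually, around the PEG-labelled and unlabelled peptidyl-tRNA wherever they lie. With background-corrected intensities L and U, the labelled fraction is L / (L + U). This fraction reports on folding, and experience at the bench is that the shift does not disturb it.

Finally, choose the fitting range. Ribosomes dissociate at high urea, and the digestion control does not establish their integrity. Unless independent evidence shows that they survive higher concentrations, fit the labelled fractions below about 3 M only.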